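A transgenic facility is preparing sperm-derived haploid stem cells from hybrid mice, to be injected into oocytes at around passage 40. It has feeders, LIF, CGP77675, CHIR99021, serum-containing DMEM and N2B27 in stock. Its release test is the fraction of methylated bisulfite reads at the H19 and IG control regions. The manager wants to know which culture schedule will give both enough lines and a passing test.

A passing sample requires two successive events: an outgrowth must survive passaging, and its descendants must retain the sperm's marks. The first needs serum. The second suffers in prolonged serum culture, despite the inhibitors. Neither medium alone therefore serves, but the two needs arise at different times.

It follows that blastocysts should start in DMEM with 15% serum and enter N2B27 permanently after one or two passages. Both stages need feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Few lines support this schedule, so compare early and late reads.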